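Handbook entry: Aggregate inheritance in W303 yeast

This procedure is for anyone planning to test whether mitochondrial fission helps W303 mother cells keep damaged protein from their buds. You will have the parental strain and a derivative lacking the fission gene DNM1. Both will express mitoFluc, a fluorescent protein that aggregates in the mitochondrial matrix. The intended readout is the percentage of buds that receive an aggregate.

1. Image a mitochondrial marker with mitoFluc in both strains, and note where the aggregates sit. In the BY4741 background, dnm1Δ leaves them mainly in mitochondrial nets, and fewer buds inherit them than in wild type. If W303 does likewise, bud counts alone could make fission look dispensable. Whether it does is unsettled.
2. If the mutant's mitochondria stay tubular, use the two strains as planned, because there are no nets to confound the comparison.
3. If nets form, first try deleting the fusion gene FZO1 in the dnm1Δ strain, and confirm that the result is tubular. In BY4741, this double mutant avoids nets and passes aggregates to more buds than wild type.
4. Score the fraction of all buds receiving any aggregate. Then compare cells with equal aggregate counts, since having more aggregates can itself raise inheritance.
5. Whenever you add the double mutant, report dnm1Δ beside it, because only that strain lacks just a fission gene. Attribute the double mutant's result to losing fission and fusion together.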